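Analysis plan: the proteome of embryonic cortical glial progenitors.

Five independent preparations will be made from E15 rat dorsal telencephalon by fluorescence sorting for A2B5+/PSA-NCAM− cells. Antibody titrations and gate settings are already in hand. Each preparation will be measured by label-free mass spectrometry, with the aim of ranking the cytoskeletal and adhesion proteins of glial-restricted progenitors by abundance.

Bulk protein intensities arise as the sum of contributions from every cell lysed. Here, roughly four in five gated cells are expected to be postmitotic neurons with the same surface phenotype as the progenitors. Fresh lysates would therefore largely rank neuronal proteins, however narrow the gates.

We will remove neurons before measurement through their poorer adhesion and survival. Sorted cells will spend about seven days at 37°C on fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. Every preparation will be passaged twice, with unattached cells discarded.

A sample will enter the analysis only if its sister culture shows zero βIII-tubulin+ cells out of 300, giving a 95% upper bound of about 1%. We will also confirm A2B5, nestin and Sox2 expression. Since stem cells could pass that check, parallel cultures must generate oligodendrocytes and astrocytes, but no neurons under conditions in which unsorted cells do.

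Rankings will be reported for culture-expanded progenitors. Their agreement with protein abundance in the embryo has not been established.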